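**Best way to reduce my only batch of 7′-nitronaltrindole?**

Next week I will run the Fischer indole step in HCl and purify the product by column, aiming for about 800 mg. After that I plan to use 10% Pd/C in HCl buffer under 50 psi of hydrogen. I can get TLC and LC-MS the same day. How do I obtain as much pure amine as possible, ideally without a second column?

Most people would hydrogenate just as you describe and stop when the nitro spot vanishes. With this compound, that leaves you with the desired amine plus a monochlorinated byproduct. There is no dependable figure for the loss, and the extra amine could follow you through a later coupling.

Use Raney nickel and hydrazine. You get clean product in good yield with no chromatography, and it beats Pd/C on time, cost and workup.

1. In a fume hood, take up 690 mg of nitro compound in 30 mL of ethanol.
2. Add wet Raney nickel in portions, 2 teaspoons altogether.
3. Slowly drip in 561 μL of hydrazine (7.7 equivalents), remembering that it is toxic.
4. Give it 1 hour of stirring under nitrogen at room temperature. Gas evolves, so leave a vent.
5. Check completion, filter and evaporate the filtrate. Keep the cake wet throughout, as it is pyrophoric.

If those reagents are unavailable, try Pd/C with acetic acid, preferably on the free base so that no chloride comes in with a salt. Yields are good, but the expected freedom from chlorination needs confirming.

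To do that, fully reduce two small samples of free base over Pd/C, one with your buffer and one with acetic acid. Run positive-ion LC-MS on each crude and look for a separately eluting 464/466 pair in a 3:1 ratio. Finding it only with HCl means dropping HCl. Finding it in both means checking for stray chloride or chlorinated precursor. Finding it in neither lets you proceed, with a repeat check on the main batch. The test cannot locate the chlorine or explain its arrival, and both questions remain open.

Your Fischer step gives unchlorinated nitro compound after chromatography, though whether that holds for its crude is unsettled. Keep that first column, then reduce with nickel.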